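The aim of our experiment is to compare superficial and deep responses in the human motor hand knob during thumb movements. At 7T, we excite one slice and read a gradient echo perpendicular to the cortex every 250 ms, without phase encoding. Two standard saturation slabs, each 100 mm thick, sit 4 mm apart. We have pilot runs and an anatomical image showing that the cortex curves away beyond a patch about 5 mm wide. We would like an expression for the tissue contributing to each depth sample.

Let x run along the line and y across it. If m is the unsaturated signal and r is the fraction surviving saturation, then

S(x) = ∫ m(x, y) r(y) dy.

Every location with nonzero r contributes, including curved cortex where x corresponds to a different layer.

The console draws r as a rectangle. However, a pulse of duration τ has a frequency transition of order 1/τ, and its bandwidth B maps onto slab thickness T. Its spatial transition therefore scales as T/(Bτ). Thick slabs have broad edges, so the line can greatly exceed the gap.

For two slabs, r is approximately r₁r₂, the product of their survival profiles. Moving them inward trims the flanks but also lowers r(0), sacrificing the line's own signal. These profiles vary between set-ups for reasons not fully established. Some give about 7–9 mm at a +4 mm gap, and others need overlap for that. The procedure follows:

1. Centre the slabs at ±(T + G)/2 for signed gap G, which is ±52 mm here.
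2. Acquire phase-encoded images at functional timing, including an unsaturated reference. Lower G from +4 mm, passing zero only while sufficient centre signal remains.
3. Average about ten cross-line profiles. Find the full width at half maximum (FWHM), retained centre signal and leakage (outside signal/total signal). Use both the FWHM and the intended width as leakage boundaries, since the first favours broad lines.
4. Choose the narrowest setting with adequate temporal SNR and report its measured width.

Expect about 6–9 mm, which exceeds this patch. The scaling T/(Bτ) supplies the remedy, which is thinner bands with a higher time-bandwidth product. Program two Shinnar–Le Roux bands 3 mm apart (15 mm thick, product 19, 7.8 ms, 110°). Add two outer bands (120 mm, product 2.7, 3.8 ms, 120°), keeping their soft edges away from the line. This can reach about 4 mm.

Apply root flipping to reduce peak RF power, and keep TR near 250 ms because SAR becomes limiting around 200 ms. Verify width, centring and residual fat on a saturated, phase-encoded image every session.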